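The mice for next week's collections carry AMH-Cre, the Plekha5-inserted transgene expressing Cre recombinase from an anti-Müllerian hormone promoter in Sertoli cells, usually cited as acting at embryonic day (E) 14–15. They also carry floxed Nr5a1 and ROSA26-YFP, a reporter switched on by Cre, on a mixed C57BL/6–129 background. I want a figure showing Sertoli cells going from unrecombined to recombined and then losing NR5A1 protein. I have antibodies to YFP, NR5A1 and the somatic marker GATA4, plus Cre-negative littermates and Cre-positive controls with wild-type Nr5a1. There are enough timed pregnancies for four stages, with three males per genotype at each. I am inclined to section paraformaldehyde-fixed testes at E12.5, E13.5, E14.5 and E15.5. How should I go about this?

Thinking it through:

Your figure needs a stage before Cre has acted, so the earliest collection matters most. The quoted E14–15 describes when activity has been readily detected, which need not be when it begins. Sertoli cells appear at around E11.5, and endogenous Amh is switching on between then and E12.5. A transgene using that promoter could follow closely, although its insertion site may shift the timing. Cre needs only hours to recombine a sensitive target, so there is a real risk that your E12.5 testes will already contain many YFP-positive Sertoli cells, though labs' results differ on whether this line acts that early. You would then have no unrecombined starting panel.

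At the other end, NR5A1 will persist until its existing message and protein decay or are diluted by division. Fetal Sertoli cells divide actively and transcription factors generally turn over quickly, so I would expect a lag of about a day. Recombination near E12.5 would then give substantial loss by E13.5 and clear loss by E14.5. That makes E15.5 the most expendable stage, particularly as mutant cells may by then be dying or losing their identity.

YFP reports recombination at ROSA26 rather than at Nr5a1, but you are staining NR5A1 directly and have Cre-positive controls, so any mismatch will be visible. GATA4 also labels interstitial cells, yet position within the cords identifies Sertoli cells from E12.5, and Leydig cells retaining NR5A1 provide an internal staining control. Before cords form, you only need to show that the GATA4-positive population has NR5A1 and lacks YFP. Neither issue requires a change.

I would collect at E11.5, E12.5, E13.5 and E14.5, staining for all three proteins alongside your controls. Sex the E11.5 embryos by PCR, since their gonads are not yet distinguishable by eye, and stage them by tail somites, since littermates can differ by several hours. I am fairly confident that this window will capture the whole transition, with little or no YFP at E11.5, YFP alongside NR5A1 around E12.5, and protein loss over the following two days.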